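Is a more thorough block always a better experiment? I have been reading about bafilomycin, used to stop lysosomes digesting proteins. Given overnight, it can leave a protein stranded in the Golgi, probably by disturbing acidity there too, and so hide the protein's normal journey to lysosomes.

Autophagy assays have a similar difficulty. Blocking breakdown makes fluorescent spots accumulate, but prolonged treatment alters counts even in cells that cannot perform autophagy, possibly through other drug actions. The advice is to settle for partial inhibition. In each case, a long block lets something else into the measurement.

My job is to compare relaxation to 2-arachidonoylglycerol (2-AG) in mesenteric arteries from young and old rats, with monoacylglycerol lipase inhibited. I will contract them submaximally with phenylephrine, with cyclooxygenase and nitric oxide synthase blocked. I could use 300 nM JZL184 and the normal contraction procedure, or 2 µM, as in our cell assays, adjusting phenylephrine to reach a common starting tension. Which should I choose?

The second option buys thoroughness, and with it more opportunity for another action to reach my readout. The counterpart of those unwanted spots would be relaxation caused by JZL184 itself, which is reported above 300 nM, with no explanation and little evidence about its size. It would inflate the apparent 2-AG response, and if it varied with age I could mistake it for altered sensitivity. Matching tensions might only conceal it.

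The autophagy remedy shortens exposure, but my limit is on concentration, which must stay below whatever relaxes the vessel unaided. I will take 300 nM for 40 minutes, since this covalent inhibitor already enhances 2-AG relaxation under those conditions. At both ages I will run inhibitor-only and vehicle segments for a full curve's duration, reducing the dose if tone drops. Before claiming complete inhibition, I will measure 2-AG breakdown directly.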